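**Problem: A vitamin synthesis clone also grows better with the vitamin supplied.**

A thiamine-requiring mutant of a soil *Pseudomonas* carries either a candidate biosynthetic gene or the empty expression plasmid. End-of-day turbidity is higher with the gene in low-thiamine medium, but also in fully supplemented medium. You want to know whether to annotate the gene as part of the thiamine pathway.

First grow the mutant without any plasmid, and with an inactive insert, beside your two existing strains. If only the empty-plasmid strain lags, cloning has probably relieved harm done by the vector. Repeating the original pair could never expose that, and a gap that survives supplementation already suggests something besides thiamine.

Next, look for lysis. Take readings roughly six minutes apart in both media and graph the low-density portion linearly, because a culture can crash and recover before evening. Pellet samples from any stall, spot a tenfold series of the supernatant onto a susceptible relative, and make viable counts. Multiply plaques by fold dilution and divide by millilitres spotted to obtain the titre. A blank lawn may only mean that your indicator is resistant.

Vector-promoted prophage lysis is known from pBAD30 in *E. coli* GR536, which carries ϕ80. Whether your organism does anything similar has to come from these checks.

Finally, choose a control that grows smoothly and matches the plasmid-free mutant. The annotation gains support only if the candidate beats it specifically under thiamine limitation.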